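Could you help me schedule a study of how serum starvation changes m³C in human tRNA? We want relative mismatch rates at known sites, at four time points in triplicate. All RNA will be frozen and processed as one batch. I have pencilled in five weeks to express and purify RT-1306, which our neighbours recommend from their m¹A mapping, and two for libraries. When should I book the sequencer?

Batch effects are the familiar hazard of a time course, but processing everything together deals with them.

Your date hangs mostly on a recommendation imported from another problem. Enzymes that excel on one modified base have no assured lead on a second, so effort spent obtaining the specialist may buy nothing. Here, advice about m¹A would cost you five weeks with no expected gain in m³C signal.

Off-the-shelf ProtoScript II, M-MuLV derivative though it is, reads through m³C and misincorporates strongly. It yields slightly more mutations than RT-1306 or HIV-1 RT, and fewer stops than the latter. The cause is unknown and the comparative evidence thin, but it works on human tRNA.

Replace the purification with a short pilot containing a synthetic m³C spike-in. Use the supplied buffer, 1 mM dNTPs and 10 mM DTT, allowing one hour at 42 °C plus 16 hours at 35 °C. Book the main run for two weeks after the pilot is due back.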